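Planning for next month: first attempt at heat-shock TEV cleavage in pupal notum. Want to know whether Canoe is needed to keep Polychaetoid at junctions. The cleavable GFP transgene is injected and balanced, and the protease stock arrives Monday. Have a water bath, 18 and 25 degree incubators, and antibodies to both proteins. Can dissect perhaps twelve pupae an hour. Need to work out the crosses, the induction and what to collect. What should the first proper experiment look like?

I'll start with a pilot to establish cleavage and timing, fixing from the moment the shock ends. A released partner can return to junctions within an hour, so later samples alone could miss the effect. Cleavable Canoe should be the only Canoe, since endogenous protein could mask the result.

First I need to confirm that the transgene rescues two different cno null alleles in trans. I'll then cross a stock carrying the transgene and one allele to one carrying hs-TEV and the other, using TM6B to select non-Tubby pupae. Building these could take four to six weeks, so I'll start Monday and test cleavage in the wild-type background meanwhile.

- I'll raise crosses at 18 °C to limit leak, collect white prepupae and age them at 25 °C for about 18 hours.
- My starting shock will be 90 minutes at 38 °C in submerged, sealed tubes, with recovery at 25 °C. Shocks beyond two hours can kill pupae.
- I'll fix six pupae each at zero, one, two, three and six hours, staggering shocks to match ages and my dissection rate. The zero-hour pupae should finish five minutes apart so none waits.
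- Controls will be unshocked siblings, shocked pupae without TEV and shocked TEV pupae without cleavable Canoe.

I'll stain Canoe and Polychaetoid, adding E-cadherin to distinguish specific loss from junction collapse. Cleaved fragments may stay junctional, so I also need a GFP western. If cutting is poor, I'll add a second shock.

The proper experiment then uses the earliest well-cleaved time and a later one, since I don't know whether Polychaetoid returns. I'll collect ten pupae per condition across three days, scoring junctional to cytoplasmic Polychaetoid per animal, and patchiness separately, because returning protein may be abnormally distributed.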